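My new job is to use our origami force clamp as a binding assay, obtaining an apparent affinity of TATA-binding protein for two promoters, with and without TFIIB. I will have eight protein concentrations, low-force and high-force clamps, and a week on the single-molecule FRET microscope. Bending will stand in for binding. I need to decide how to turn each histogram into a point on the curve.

It is tempting to subtract the zero-protein histogram and call the remainder bound. But my target is attached to something else, and subtraction removes only what that attachment does by itself. Whatever it does only in the titrant's company stays in the remainder.

In this system that means the density around E = 0.4–0.5, which accompanies protein on origami for no known reason. Counting a background share m as bent raises the true fraction f by m(1 − f). The foot of my curve would be lifted most, and I could conclude that binding is tighter than it is.

So I will spend the first day on the same labelled promoters as free duplexes, alone and with each protein combination, matching the buffer and burst selection. That should show where the real peaks lie, including any bent peak in the middle range. Then I will run the clamps, adding a cut-spring version for zero force.

If the extra density is missing from the duplexes but persists across forces, promoters and proteins on origami, I will treat it as a nuisance term. The blank gets one Gaussian, and protein samples get three, with the middle area fixed. Each point is then bent area over bent plus unbent area. I cannot assume that one area holds over a whole titration, so I will inspect the residuals at every concentration, and if the middle grows systematically I will investigate it before fixing anything.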